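Organisms often look more vulnerable in artificial surroundings than in their real ones.

Wheat that resists the fungal disease common bunt outdoors can succumb after long artificial chilling and greenhouse growth, probably because the cold weakens some resistances. Breeders who trust the greenhouse then discard useful genes.

Similarly, targocil, which blocks export of a bacterial wall polymer, stops Staphylococcus aureus growing in broth. In serum, far higher doses can fail to stop the polymer accumulating, for unknown reasons. Both artificial tests overstate susceptibility.

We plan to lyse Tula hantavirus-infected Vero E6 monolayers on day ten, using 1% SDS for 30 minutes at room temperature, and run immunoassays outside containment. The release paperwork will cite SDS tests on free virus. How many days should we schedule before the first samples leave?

This timetable rests on a stand-in, which may lack whatever protects the real thing.

| Stand-in | Real case |
|---|---|
| Greenhouse wheat | Field wheat |
| Bacteria in broth | Bacteria in serum |
| Free virus | Infected monolayer |

The mechanisms may differ, but here the error would release infectious lysate. Hantavirus-infected cells remain infectious after this SDS treatment. Milder 0.5% NP-40 leaves no detectable virus after 30 minutes, something that neither analogy nor denaturing strength predicts.

Start with NP-40 and schedule validation on your heaviest infected monolayers. Allow for detergent removal, at least 7–9 days on fresh cells, an immunostained plaque assay and biosafety approval. Reject the treatment if any replicate is positive.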